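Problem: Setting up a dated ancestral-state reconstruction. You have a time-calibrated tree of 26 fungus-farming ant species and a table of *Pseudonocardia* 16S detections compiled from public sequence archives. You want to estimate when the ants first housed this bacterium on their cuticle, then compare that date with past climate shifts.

The usual approach codes every detection as presence, which can make the origin too old. Captive ants can gain cuticular *Pseudonocardia* that wild conspecifics lack, even though *Acromyrmex* keeps its native strains. Whole-ant extracts also include nearly identical gut populations.

Trace each record's tissue and time in captivity before fitting anything. Code consistently positive field cuticles as present. Code well-sampled negative field cuticles as absent, whatever captive colonies show. Enter unknown for species with only captive or whole-ant records. Run both the original and revised tables, and base the climate comparison on the revised date.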